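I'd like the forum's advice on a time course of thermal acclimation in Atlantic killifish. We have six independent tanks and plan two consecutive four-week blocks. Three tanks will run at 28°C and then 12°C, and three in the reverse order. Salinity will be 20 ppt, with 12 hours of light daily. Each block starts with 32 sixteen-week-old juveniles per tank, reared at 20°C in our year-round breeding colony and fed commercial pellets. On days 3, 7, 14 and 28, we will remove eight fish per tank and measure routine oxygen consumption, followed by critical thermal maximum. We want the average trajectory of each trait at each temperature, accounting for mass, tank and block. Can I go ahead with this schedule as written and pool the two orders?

With a reversed-order design, our first worry would be carryover, because fish that have spent a month at 28°C may respond to 12°C differently from fish coming from 20°C. Here, though, we remove 8 × 4 = 32 fish per tank in each block and restock with juveniles reared at 20°C. Only the tanks experience an order, and no fish brings one treatment into the next.

Could the second block differ through age or season? We start both with sixteen-week-old fish from a year-round colony and hold photoperiod and salinity fixed. The cohorts may still differ somewhat, but both temperatures run in each block, so the block term separates a general cohort shift from temperature. Every tank also sees both temperatures, which lets us account for persistent tank differences.

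We might also worry that measuring changes the trajectory. A critical thermal maximum trial can heat-harden a fish, but sampled fish are removed, and oxygen consumption is measured first. Removal does thin the tanks, although it does so on the same schedule at both temperatures, so the comparison stays matched for fish numbers. Warm fish will probably grow faster, and we already have mass in the analysis.

Are we overstating replication? We would be if we treated tankmates as independent, but we are accounting for tank and block, and we have 3 × 2 = 6 tank runs per temperature. Starting on day 3 means we won't resolve the earliest adjustment, but that doesn't bias the trajectories from days 3 to 28.

So yes, we can go ahead as written and pool the two orders, accounting for mass, tank and block as planned. We should expect critical thermal maximum to separate early and then level off, higher at 28°C, and oxygen consumption to remain higher in the warm fish, perhaps with partial compensation. We can be confident in the design, though less sure of the shape of the metabolic curves.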